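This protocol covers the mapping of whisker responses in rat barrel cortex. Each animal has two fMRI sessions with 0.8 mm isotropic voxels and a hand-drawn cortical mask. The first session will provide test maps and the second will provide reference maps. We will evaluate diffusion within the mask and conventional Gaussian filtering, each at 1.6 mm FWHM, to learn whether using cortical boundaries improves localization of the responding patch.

We will first add a Gaussian narrowed to remove as much noise as the masked diffusion does. Rat cortex spans only two or three of these voxels, so at equal FWHM the mask reduces averaging, which alone could improve scores. For each animal, we will filter repeated unit-variance white noise and adjust the Gaussian until the cortical median of 1/output variance agrees between methods, checking this approximate match in real residuals. Unsmoothed maps will also be scored. We will conclude that boundaries improve localization only if masked diffusion outperforms both controls.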